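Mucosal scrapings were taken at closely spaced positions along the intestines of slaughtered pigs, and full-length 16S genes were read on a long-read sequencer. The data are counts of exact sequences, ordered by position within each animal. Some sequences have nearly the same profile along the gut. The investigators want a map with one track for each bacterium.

A variant's expected reads are proportional to Σ(strain abundance × copies per cell). Two species occupying the same patches in fixed proportion therefore give a constant ratio with independent scatter. Two strains carrying both variants, at 1:3 and 3:1, give a spatially autocorrelated ratio as one replaces the other. Neither pattern identifies the cells, so matching profiles only nominate pairs.

Classify both sequences and search whole genomes of their taxa and relatives. Join tightly covarying tracks when one genome holds both exactly at separate loci. Separate those matching different taxa closely and each other's genomes poorly. Leave the rest unresolved.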